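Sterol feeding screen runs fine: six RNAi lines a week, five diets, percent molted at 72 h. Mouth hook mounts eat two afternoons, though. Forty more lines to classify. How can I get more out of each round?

Score which instar the larvae reach, because percent molted can misclassify your lines. Extra cholesterol or 7-dehydrocholesterol can push a broadly weakened ecdysone pathway through one molt, making it look like a sterol supply defect. Stage on day 5 at 25°C, just before controls pupariate, and compare each sterol's third instar fraction with that on hormone. Small, stalled second instars are only partial rescue, whereas a true supply defect should develop almost normally on cholesterol. Lines that arrest later need a later endpoint.

You can also drop the routine mounts and use the dissecting scope. Anterior spiracles are not evident in first instars, are club-shaped in second instars and are branched in thirds. Chill the larvae briefly in a drop of saline to keep them still, and don't stage by size, since arrested larvae can keep growing.

Check this once by scoring about 50 larvae blind and then mounting the same animals, including some from arrested lines. If the calls agree, mount only the doubtful ones. If they don't, squash ten or so larvae under one coverslip in water or glycerol and read the hooks immediately, without clearing or sealing.

Then split the screen into two passes. Run the remaining lines on vehicle and hormone only, and give the full five diets to those that arrest and are rescued. The same thirty line and diet combinations would cover fifteen lines a week, so the first pass takes about three weeks. If nearly all your lines are already known to respond to hormone, skip that pass and spend the freed afternoons on ten to twelve lines a round.

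Keep a reference line in every round, ideally npc1a RNAi for full cholesterol rescue, and retest earlier lines whose sterol rescue rested on one molt.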